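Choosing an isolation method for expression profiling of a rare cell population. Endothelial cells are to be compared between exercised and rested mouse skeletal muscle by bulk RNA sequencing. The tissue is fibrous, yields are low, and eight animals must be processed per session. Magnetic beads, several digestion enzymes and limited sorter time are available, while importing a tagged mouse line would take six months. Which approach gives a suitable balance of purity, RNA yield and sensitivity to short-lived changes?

I'd use CD45 depletion followed by CD31 magnetic selection, which handles eight animals in parallel.

Mince pooled hindlimb muscles and digest for 30 to 40 minutes at 37°C in about 2 mg/ml collagenase II, 1 U/ml dispase and DNase I. Include actinomycin D at about 5 µg/ml, because digestion induces many exercise response genes. Then work cold, strain, pass the CD31 fraction over two columns and lyse immediately for a low input library.

Stagger exercise to fix the interval to harvest, and alternate groups. Spend your sorter time on a pilot purity check, aiming for 90%, and add a short sort only if you fall well below that.

For changes lasting just minutes, nuclei from snap frozen muscle sorted for ERG are better, though yield is lower, so freeze one muscle per mouse. That also lets you confirm any stress gene hits by RNAscope in intact tissue, since even cold isolation may induce some of them.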